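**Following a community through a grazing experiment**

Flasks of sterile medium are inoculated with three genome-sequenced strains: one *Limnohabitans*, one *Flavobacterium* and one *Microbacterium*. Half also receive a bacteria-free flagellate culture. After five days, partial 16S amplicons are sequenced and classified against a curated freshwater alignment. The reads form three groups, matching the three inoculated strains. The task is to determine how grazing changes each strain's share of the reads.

A hasty genus count from lake water could credit *Limnohabitans* with reads from *Polaromonas* relatives, since the database tribe Lhab-A2 appears to include both. Such mistakes arise when unknown sequences must be divided among genera so similar that small faults in the reference alignment alter their grouping. The remedy in that case is to realign references and reads together, with all neighbouring genera represented, and to test the groups at different sequence lengths.

These flasks, however, contain three known strains from three different phyla. Only one belongs to the Comamonadaceae, and its genome already establishes its identity. No small alignment error could move its reads into either of the other groups, so the ordinary classification is sufficient.

Assign each group of reads to its strain and divide its count by the total for that flask. Then compare the proportions between grazed and ungrazed treatments, using flasks as the replicates. Report the results as relative read abundances. There is no need to realign the database or construct new trees.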